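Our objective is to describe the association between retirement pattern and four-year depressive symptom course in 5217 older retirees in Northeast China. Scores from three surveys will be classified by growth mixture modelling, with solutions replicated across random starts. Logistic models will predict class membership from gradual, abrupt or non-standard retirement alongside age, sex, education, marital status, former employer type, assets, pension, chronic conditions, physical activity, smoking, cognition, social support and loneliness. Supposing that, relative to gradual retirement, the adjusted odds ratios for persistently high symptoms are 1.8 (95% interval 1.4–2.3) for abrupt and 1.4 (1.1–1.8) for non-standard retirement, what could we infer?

The scores first pass through the mixture model, which summarises them but also turns uncertain class membership into firm labels. Replication across random starts guards against a poor local solution without removing that uncertainty. Misclassification would usually weaken the odds ratios and make their intervals somewhat optimistic. It would have to depend appreciably on retirement pattern to create these results, and persistently high scorers are usually among the easier groups to distinguish.

The covariates then provide adjustment, but they also overlap. Education, assets and pension are likely to be correlated, as are loneliness and social support. This can destabilise their own coefficients, but it harms the retirement estimates only insofar as they jointly predict retirement pattern. Any such loss of precision is already reflected in the intervals, which are reasonably narrow, so collinearity does not threaten this reading.

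Adjustment can also remove part of the pathway of interest, since retirement may affect income, activity and loneliness. Moreover, symptoms that were high at the first survey may have preceded retirement and influenced its form. Both are plausible and would matter for a causal claim, but the objective is descriptive.

The supported inference is that, among retirees comparable on the measured characteristics, abrupt retirement is associated with about 80% higher odds, and non-standard retirement with about 40% higher odds, of persistently high symptoms relative to the reference trajectory, compared with gradual retirement. These are odds rather than risks. They do not establish that abrupt differs from non-standard retirement, which needs a direct contrast, or that gradual retirement would prevent depression.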